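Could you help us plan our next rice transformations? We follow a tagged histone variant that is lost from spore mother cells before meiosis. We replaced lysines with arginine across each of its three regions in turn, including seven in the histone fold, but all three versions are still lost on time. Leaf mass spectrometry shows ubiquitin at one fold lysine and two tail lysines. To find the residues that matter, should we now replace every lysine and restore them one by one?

I would make fewer changes per construct. A substitution that preserves the histone can be masked by others made alongside it, so your fold mutant may already include the right site. A lysine-free version and its add-backs would run the same risk.

1. Give priority to four constructs: the three leaf sites individually and a triple mutant. Each changes the fold at most once. Use an inducible promoter, as stabilized variants can abort gametophytes.
2. Measure old and new mutants against wild type before loss begins and in surrounding cells that keep the histone. Discount disappearance of a faint mutant, but do not treat a bright one as conclusive.
3. Record, line by line, the proportion of equally staged mother cells with signal.
4. If the triple persists, compare the suspected site with the other two together. Should the singles fail, explore small combinations, since redundancy could also explain your results.
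5. Examine localization and photobleaching recovery for tighter binding, and obtain biochemical evidence before claiming a ubiquitin acceptor.

How common masking is remains unknown, so treat the fold as an open candidate.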